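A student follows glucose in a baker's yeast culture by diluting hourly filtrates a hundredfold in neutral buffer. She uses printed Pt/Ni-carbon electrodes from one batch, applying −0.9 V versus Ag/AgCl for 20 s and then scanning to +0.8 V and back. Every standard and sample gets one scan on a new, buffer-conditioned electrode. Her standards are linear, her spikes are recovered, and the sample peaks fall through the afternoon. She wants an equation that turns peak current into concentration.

A hasty correction for electrode drift would erase real glucose consumption. To see why, write the anodic current within the linear range as

i = b + s·f·c,

where b is the blank current, s is the fresh electrode's sensitivity, c is the diluted concentration, and f is the fraction of nickel sites left available by earlier measurements.

When a Pt/Ni electrode is reused, f falls, plausibly because gluconate stays bound to oxidized nickel. A smaller current could then mean either less glucose or fewer sites. That case calls for about 60 s at −0.2 V between scans, since the −0.9 V pulse does not prevent the loss.

Here, each electrode meets glucose only once. No earlier scan has left product behind, so f = 1 and

c = (i − b)/s.

Fit b and s to the standards as usual, and undo the dilution:

Culture glucose = 100(i − b)/s.

Keep readings within the calibrated range, and use replicate electrodes to estimate uncertainty. She needs no cleaning hold and can report the decline as falling glucose.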